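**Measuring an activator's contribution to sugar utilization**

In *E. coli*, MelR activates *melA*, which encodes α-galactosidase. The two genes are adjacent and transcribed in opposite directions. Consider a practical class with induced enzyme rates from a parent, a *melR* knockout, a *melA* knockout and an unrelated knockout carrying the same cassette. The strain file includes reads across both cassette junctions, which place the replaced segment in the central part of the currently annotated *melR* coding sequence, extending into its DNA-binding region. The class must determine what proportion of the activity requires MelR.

The divergent arrangement would catch a geneticist's eye, because it puts the start of the regulator close to the target's control region. A deletion designed from an outdated gene boundary can then remove the target's promoter or first codons. This is why the Keio *yqhC* knockout cannot reveal how its neighbor *yqhD* is regulated. When endpoints are unknown, one maps them from the construction primers or by sequencing, and makes a narrower deletion if the target has been damaged.

In this exercise, the junction reads have already answered the question. Both endpoints lie well within *melR*, leaving the intergenic region and all of *melA* in place. The ordinary comparison is therefore valid, and it proceeds in five steps.

First, express each initial rate per unit of protein or cell density, using cultures induced and harvested in the same way.

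Second, calculate the mean and spread for each strain from independent cultures. Repeated readings of one extract describe only the precision of the assay.

Third, compare the unrelated knockout with the parent. Similar activities indicate that the marker itself has little effect.

Fourth, calculate the dependent fraction as (parent − *melR* knockout) / (parent − *melA* knockout). The numerator is the activity lost with the activator, and the denominator is all the activity attributable to MelA. The calculation assumes that any other enzymes acting on the substrate contribute equally in each strain.

Fifth, report the fraction with its uncertainty and the induction conditions. A value close to one indicates nearly complete dependence, whereas a value close to zero indicates that the enzyme is made just as well without MelR. The class can draw this conclusion from the strains and measurements already in hand.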